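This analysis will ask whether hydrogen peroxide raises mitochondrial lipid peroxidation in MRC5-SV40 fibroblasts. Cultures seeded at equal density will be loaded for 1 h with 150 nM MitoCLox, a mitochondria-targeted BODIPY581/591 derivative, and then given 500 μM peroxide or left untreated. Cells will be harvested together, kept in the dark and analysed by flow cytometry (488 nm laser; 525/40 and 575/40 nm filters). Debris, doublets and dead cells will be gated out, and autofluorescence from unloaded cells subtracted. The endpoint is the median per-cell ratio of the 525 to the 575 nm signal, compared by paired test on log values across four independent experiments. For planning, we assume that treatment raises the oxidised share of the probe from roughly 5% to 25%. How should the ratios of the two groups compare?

Let's start with what the detectors see. Intact probe emits around 590 nm, and oxidation of its diene linker shifts emission to around 520 nm. Oxidation therefore moves signal towards our numerator. If the channels were perfectly separated, the ratio would be proportional to oxidised over intact probe, going from 5/95 to 25/75, a rise of about 6.3-fold.

Now we ask what could hide that. The 488 nm laser excites the oxidised form more efficiently, and its emission tail enters the 575/40 filter. Could that cancel the change? Even if an oxidised molecule gave as much 575 nm signal as an intact one, our denominator would stay constant while the numerator rose fivefold. Any green signal from intact probe would compress the change further, but we would still see a clear increase.

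Next, could we get a rise without lipid peroxidation? Peroxide can depolarise mitochondria and release a cationic probe, but both forms carry the same targeting charge, so loss should dim both channels and largely cancel. It would matter if the signal fell close to autofluorescence, which is unlikely in gated live cells with such a bright dye and is easily seen in the raw intensities. The dye also responds poorly to hydrogen peroxide itself, reacting mainly with radicals such as those that propagate lipid oxidation. With no extra probe oxidation, we would expect similar ratios in both groups, perhaps with dimmer treated cells.

So we expect the treated cells to have a clearly higher median 525/575 ratio, with a positive paired log difference. Roughly three- to sixfold is a reasonable planning estimate, with the exact value depending on spectral overlap. The ratio will track the increase in oxidation, although it is not itself the percentage of probe oxidised.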